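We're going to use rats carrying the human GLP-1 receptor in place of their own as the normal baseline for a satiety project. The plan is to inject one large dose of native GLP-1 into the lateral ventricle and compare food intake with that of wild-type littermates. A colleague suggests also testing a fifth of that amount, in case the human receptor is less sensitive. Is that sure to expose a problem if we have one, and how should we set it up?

It isn't guaranteed, but it is worth doing. Male mice homozygous for tagged human MC4R respond normally to a high dose of α-MSH and fail to respond to a fifth of it, which still works in their littermates. Whether other humanized receptors can hide a deficit this way is not established. Your test depends most on finding the right low dose in your own rats, since a fifth of a large dose may still be large.

1. In wild-type littermates, find a dose of native GLP-1 that reliably reduces feeding but gives less than the maximal effect. Make this your low dose, and multiply it by five for the high dose. Keep to the peptide that rats make, as an analogue could give a different answer.
2. Give both genotypes vehicle and both doses, keeping the injection volume and time of day constant.
3. Measure intake over a fixed window in which the littermates clearly respond. Divide it by each rat's intake over the same hours the previous day.
4. Fit genotype, dose and their interaction, accounting for repeated measurements if you reuse rats. Test the interaction, because a significant effect in one genotype and none in the other does not establish that they differ.
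5. Adjust the range if needed. Lower the doses if both genotypes respond maximally throughout, and raise the low dose if littermates fail to respond to it. If the knock-ins respond to nothing, try a stronger agonist and examine receptor surface expression.

If the knock-ins fall short only at the low dose, conclude that they are less sensitive, and compare the human and rat receptors in cells before blaming species. If the genotypes match at a submaximal response, accept normal sensitivity to GLP-1. Until you have that answer, include wild-type littermates in every satiety experiment.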